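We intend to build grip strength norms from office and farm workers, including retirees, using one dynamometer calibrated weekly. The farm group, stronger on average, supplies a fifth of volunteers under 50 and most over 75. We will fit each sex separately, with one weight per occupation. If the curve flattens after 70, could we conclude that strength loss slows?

Best answer: Most people would ask about instrument drift, but weekly calibration covers that.

I would look at who represents each age. If the portion of a population in view changes, the difference between portions gets credited to time. In growing minipigs, the skull remodels relative to the brain, so an opening frames different tissue months later. Labelled sites hidden beneath its rim can then be mistaken for lost labelling.

Recruitment is your moving opening. It shows more farm workers as age increases, which should prop up the curve's old end. You could infer that weakening slows even if both groups decline steadily, and ordinary office retirees would seem increasingly frail.

So you couldn't conclude that yet. A constant weight per group leaves age trends in composition available for the model to absorb, and the fit isn't guaranteed to stay between the group curves. This probably explains why pooled GLI 2023 lung equations predict greater forced vital capacity than any 2012 group after about 78 in women and 91 in men of average height, reducing percent predicted.

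Whether yours overshoots needs checking. Plot each occupation's weighted share by age band, fit the occupations separately, and average those curves in fixed proportions wherever both have data. If recruitment causes the plateau, it should disappear from that average. Claim slower decline only if it persists within occupations.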